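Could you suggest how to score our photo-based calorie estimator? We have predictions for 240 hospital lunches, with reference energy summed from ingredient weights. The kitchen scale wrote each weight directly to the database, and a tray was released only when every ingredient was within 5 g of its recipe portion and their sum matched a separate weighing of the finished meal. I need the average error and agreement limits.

Most people would score directly against the stored references, and here that is right. Summed labels mislead when a few grossly misrecorded ingredient weights inflate the errors, which calls for an audit and scores on both original and corrected labels. Your kitchen already confirmed every portion and total, so such weights could not get through.

Take d as prediction minus reference. Report mean absolute error as mean(|d|), bias as mean(d), and Bland–Altman limits as mean(d) ± 1.96 × SD(d), with the usual plot. One evaluation is enough.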